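**When a removal changes nothing**

A pull-down is meant to show whether two proteins bind, by capturing one and seeing whether the other comes along. A fragment of the protein Alix grips its partner at two sites. A mutation can destroy one grip while the other keeps the test positive, so the damage goes unseen.

Microscopy of lamins, which form a mesh lining the nucleus, has a similar weakness. A mutant that assembles poorly can still sit at the nuclear rim, held by its lipid anchor. Its defect emerges once the anchor is removed. Both tests report an outcome that either of two attachments can maintain.

**Exercise**

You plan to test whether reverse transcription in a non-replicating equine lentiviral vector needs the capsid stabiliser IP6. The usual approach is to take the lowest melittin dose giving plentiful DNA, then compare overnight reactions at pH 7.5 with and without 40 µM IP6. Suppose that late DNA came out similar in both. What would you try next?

**Solution**

The readout records that synthesis finished, without revealing what kept the core intact. If a second support remains, taking away the first costs little. Here IP6 corresponds to the broken grip or to lamin assembly, while surviving envelope may act like the other grip or the anchor. You could be crediting the capsid with stability that it borrows.

Enough melittin for synthesis is not necessarily enough for IP6 dependence. HIV-1 at 50 nM capsid protein can make late DNA without added IP6 below about 2.5 µg/mL. The membrane explanation is unproven, and this vector may differ.

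First confirm that the signal requires dNTPs, to exclude plasmid carryover. Then, at fixed particle input, raise melittin through 5, 10 and 20 µg/mL, with and without IP6. A fall confined to reactions lacking IP6 would point to insufficient membrane disruption. In that case, adopt a dose where the gap has reached a plateau and the supplemented reaction stays productive.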